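An antibody column is meant to pull one protein out of a mixture. When that protein is heavily coated in sugars, though, the column may catch only some versions of it. The purified material then binds other antibodies differently, even at distant parts of its surface, probably because its sugars are atypical.

Geneticists estimating adaptation often exclude very common variants. Yet where genes don't recombine, those variants hold the evidence that mildly harmful mutations have ridden along with beneficial ones, and without them adaptation is overstated. In both fields, tidying the sample changes what it represents.

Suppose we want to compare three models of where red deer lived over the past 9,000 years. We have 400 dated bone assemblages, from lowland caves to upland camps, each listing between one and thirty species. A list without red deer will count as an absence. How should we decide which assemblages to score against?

Any rule demanding long lists also chooses places, and a test changes when its places do. The rule is our column or frequency cutoff, and short lists are what it lets go. If they lie mostly where deer are predicted absent, we lose easy correct absences and might reject a useful model.

Dropping species-poor sites can therefore lower specificity (the share of absences correctly predicted) and the discrimination scores TSS and AUC, while raising sensitivity (the share of presences correctly predicted) and precision. The evidence comes from one antelope, so for deer this is a suspicion. Check whether rich sites are more often predicted suitable, separately for presences and absences.

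Because short lists really can miss deer, no single selection is ideal. Fix each model's threshold on modern data, score every assemblage, then raise the minimum one species at a time to between five and ten. Report counts and the proportion of presences throughout, and trust a ranking that survives the series.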